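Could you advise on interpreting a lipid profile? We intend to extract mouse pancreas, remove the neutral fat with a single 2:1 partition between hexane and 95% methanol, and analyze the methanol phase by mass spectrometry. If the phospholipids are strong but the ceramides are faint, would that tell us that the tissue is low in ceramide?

Use methanol with 2% water before you read anything into faint ceramides. In this partition, 5% water lowers their signal by more than half relative to anhydrous methanol, while the major phospholipids stay mostly in the methanol and look fine. Your cleanup could therefore give that very pattern. At 2%, you lose about a quarter and still curb triglyceride and cholesteryl ester carryover. If the extracts are fatty and too much triglyceride remains, first try larger volumes or repeated partitions. Start at 2%, and use the least water that clears enough fat.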